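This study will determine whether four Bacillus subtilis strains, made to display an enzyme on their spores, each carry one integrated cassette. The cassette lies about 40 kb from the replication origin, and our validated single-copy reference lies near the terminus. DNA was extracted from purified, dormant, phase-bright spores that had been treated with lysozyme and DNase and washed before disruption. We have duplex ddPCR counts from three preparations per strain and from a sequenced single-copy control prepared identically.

We will use the existing reference and read the cassette/reference ratio directly as copy number.

An origin-proximal insert reads high against a terminus gene when the sample contains partly replicated chromosomes, even if the cells grow very slowly. Such samples need a neighboring reference. Our DNA comes from dormant B. subtilis spores, which each hold a completed chromosome, and vegetative cells and external DNA were removed. The two positions should therefore be equally represented, and no additional reference or positional correction is needed.

1. For each channel, we will calculate λ = −ln(negative droplets/total droplets), excluding wells that fail routine droplet quality checks.
2. We will calculate λ_cassette/λ_reference and report the mean and spread across each strain's three preparations.
3. Strains near 1 and within the scatter of the sequenced control will be called single copy.
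4. Strains reproducibly above that range will be treated as having a real excess and tested for vector backbone and additional insertions.

PCR across the locus will confirm the structure of each accepted strain.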